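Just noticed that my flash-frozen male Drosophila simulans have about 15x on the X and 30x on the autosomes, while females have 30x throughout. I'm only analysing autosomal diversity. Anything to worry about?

No, that's exactly what you should see. Males have one X and two copies of each autosome, so the X gets half the depth, while females have two of everything. Your autosomes are at 30x in both sexes, which is plenty for calling heterozygotes, and you can analyse them together.

Just restrict the analysis to 2L, 2R, 3L and 3R, and calculate any depth cutoffs from those arms so that the X doesn't pull down the male averages. The small fourth chromosome is usually left out because it barely recombines and has unusually low diversity. The X to autosome ratio also makes a free check for sample swaps, so compare it with each fly's recorded sex and carry on.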